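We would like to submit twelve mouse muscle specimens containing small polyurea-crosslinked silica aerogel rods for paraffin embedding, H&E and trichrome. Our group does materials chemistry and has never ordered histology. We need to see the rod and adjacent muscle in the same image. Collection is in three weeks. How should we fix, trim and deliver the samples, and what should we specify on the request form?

Ask explicitly for egg albumin-coated glass slides. This aerogel readily detaches early in staining from the usual Superfrost, silane and poly-L-lysine slides, leaving a hole where the rod was.

Fix each rod undisturbed in its surrounding muscle in 10% neutral buffered formalin, and let the histology lab do the final trimming. Contact them this week and send spare rods, ideally with one in a scrap of muscle, for a trial run. Have them check that your formulation cuts intact and stays on through both stains, since retention isn't guaranteed, especially with trichrome.

For collection and delivery:

- Take the rod with 3 to 5 mm of muscle around it, or the whole muscle if it's small. Handle it by the edges and photograph it.
- Lay it on card to limit curling, and mark the rod's position and direction with tissue ink, since it can be hard to find later.
- Put it straight into about 20 volumes of formalin, one labeled pot per specimen, working in a fume hood. Fix for 24 to 48 hours at room temperature, and don't freeze it.
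- Transfer to 70% ethanol unless the lab prefers formalin, and deliver within a few days in leakproof pots inside a sealed bag.

On the request form, include:

- The specimen IDs, species, muscle, fixation times, rod dimensions and a sketch, plus any safety information.
- The instruction "Contains polyurea-crosslinked silica aerogel. Do not remove or decalcify. Rod and adjacent muscle must appear in the same section."
- Slices 3 to 4 mm thick, cut across the rod, with overnight processing and vacuum wax infiltration. Lengthwise sections show more interface but can easily miss a thin rod.
- Sections at 5 µm on egg albumin-coated glass (please do not substitute charged slides), dried overnight, at three levels about 100 µm apart.
- One H&E, one Masson's trichrome and two unstained spares per level, with slide scanning and return of the blocks.

Tell them what you know about the rods' tolerance of ethanol, xylene and 60°C wax. If the trial sections crumble, ask about tape transfer or resin embedding, deciding before the real specimens go into wax. Include some unimplanted muscle from the opposite leg for comparison, too, and an unimplanted rod, since the aerogel itself takes up some stain. If a slide shows a gap, ask for a recut, and don't read it as degradation.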